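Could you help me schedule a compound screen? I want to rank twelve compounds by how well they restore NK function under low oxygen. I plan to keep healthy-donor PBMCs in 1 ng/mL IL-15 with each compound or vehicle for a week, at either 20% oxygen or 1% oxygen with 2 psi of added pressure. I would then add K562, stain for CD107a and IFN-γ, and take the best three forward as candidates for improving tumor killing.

Run the screen's K562 challenge on day 3, when hypoxia suppresses both markers. By day 7, hypoxic vehicle wells will match normoxic ones for CD107a and exceed them for IFN-γ, leaving your compounds no deficit to correct. Rank each compound by how much of the day-3 gap between the two vehicle controls it closes within each donor. Restored CD107a does not establish restored killing, since enriched NK cells degranulate normally after a hypoxic week yet kill poorly. Test your best three in a target-death assay with enriched NK cells, and advance those that improve killing.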